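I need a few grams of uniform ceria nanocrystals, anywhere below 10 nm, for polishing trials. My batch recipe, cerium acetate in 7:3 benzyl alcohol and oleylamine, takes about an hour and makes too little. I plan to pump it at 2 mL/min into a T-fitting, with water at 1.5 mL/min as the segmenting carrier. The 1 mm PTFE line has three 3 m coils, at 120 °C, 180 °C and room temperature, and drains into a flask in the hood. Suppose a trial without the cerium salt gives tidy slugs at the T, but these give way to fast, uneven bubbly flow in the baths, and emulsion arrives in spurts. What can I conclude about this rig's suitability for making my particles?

Each 3 m coil holds about 2.4 mL, so at 3.5 mL/min the nominal residence is forty seconds per bath. The outlet is open, and friction should add less than a bar with liquid flow. Water needs about two bar to stay liquid at 120 °C and ten at 180 °C. Boiling therefore explains the fast bubbly flow, and condensation in the presence of oleylamine explains the emulsion. Dissolved air or pump pulsation would hardly produce so large a change just at the baths.

But what I am watching responds to steam and surfactant. It would look much the same whether the liquid carried excellent nanocrystals or none, and this trial contained no cerium. It shows that orderly segmentation is lost, leaving open whether these particles need it.

Uneven residence times broaden sizes when crystals keep growing throughout their stay. Here water is also a reagent, and with oleylamine it makes a basic mixture that should hydrolyse cerium acetate quickly. Ceria is very insoluble, so I expect many nuclei and little ripening, with the amine further limiting growth. Size could therefore settle at a few nanometres despite irregular flow, and the churning may even help mixing. For the same reason, the hour needed in batch need not apply with this much water.

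Incomplete conversion is the more serious risk, since steam shortens the heating and the cerium must also oxidize, possibly finishing in the flask. Clogging seems less likely with small capped particles in a fast-moving 1 mm line. The emulsion should yield to antisolvent and centrifugation. Suppressing the boiling would mean holding over ten bar in hot, softened PTFE, which I wouldn't take on merely to restore tidy slugs.

I conclude that the rig boils, but has not been shown unsuitable. I would run it unchanged for ten minutes with cerium, with the outlet secured in a vented flask behind the sash, and judge the washed product by electron microscopy with diffraction. I am very sure about the boiling, and moderately optimistic that you will get ceria below 10 nm that is uniform enough for polishing.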